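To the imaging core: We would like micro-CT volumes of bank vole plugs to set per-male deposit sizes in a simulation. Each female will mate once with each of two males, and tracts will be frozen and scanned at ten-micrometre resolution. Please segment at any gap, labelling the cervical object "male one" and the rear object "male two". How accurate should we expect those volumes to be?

Reply: Your labels ask a gap to tell us who supplied the material on either side. Where two deposits can coalesce, a gap may open inside one of them while their true junction stays closed. Finer resolution would only locate that gap more precisely.

In bank voles, even a sharply separated cervical piece can combine both males' material, and the rear piece then contains only part of the second's. Expect good object volumes, but a simulation that gives male two too little and lets male one retain too much, by an amount we cannot determine.

We suggest reporting cervical, rear and total volumes, with per-male values left missing for possible mixtures. For your deposit sizes, please send tracts from single matings, resting each male for at least a week beforehand. All the plug material in each scan can then be assigned to him.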